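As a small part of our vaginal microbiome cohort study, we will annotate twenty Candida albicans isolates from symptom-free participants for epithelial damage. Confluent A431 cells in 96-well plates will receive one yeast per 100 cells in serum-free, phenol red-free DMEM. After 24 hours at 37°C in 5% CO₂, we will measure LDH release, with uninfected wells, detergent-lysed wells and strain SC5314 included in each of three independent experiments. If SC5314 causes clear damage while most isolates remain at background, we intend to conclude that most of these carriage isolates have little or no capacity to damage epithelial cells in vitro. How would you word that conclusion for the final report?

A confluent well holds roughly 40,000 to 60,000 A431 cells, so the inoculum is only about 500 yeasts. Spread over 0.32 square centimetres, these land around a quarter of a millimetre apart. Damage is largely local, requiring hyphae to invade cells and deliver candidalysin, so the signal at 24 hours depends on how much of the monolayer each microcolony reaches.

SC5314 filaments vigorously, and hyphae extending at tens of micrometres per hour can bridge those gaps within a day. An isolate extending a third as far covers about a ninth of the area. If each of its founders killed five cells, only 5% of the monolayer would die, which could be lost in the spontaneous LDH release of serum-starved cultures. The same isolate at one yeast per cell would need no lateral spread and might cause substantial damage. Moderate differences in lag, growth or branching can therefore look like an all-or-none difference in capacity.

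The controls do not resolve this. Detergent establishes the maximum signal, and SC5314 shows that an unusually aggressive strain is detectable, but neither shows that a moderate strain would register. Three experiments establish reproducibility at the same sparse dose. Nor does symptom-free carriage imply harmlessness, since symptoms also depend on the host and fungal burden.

All of this assumes that the isolates make hyphae in DMEM and differ only in how far they spread. If the medium leaves them as yeasts, the spacing between founders is beside the point, and adding more might not help. SC5314 filaments too readily to test that assumption.

Nothing about incubation at 37°C with CO₂ would warn of trouble, since both normally favour hyphae. It is only through experiment, on limited evidence so far, that most vaginal isolates have been found to stall as yeasts or short germ tubes in serum-free DMEM, causing no reproducible damage while SC5314 still does. The remedy is equally empirical: RPMI-1640 lets most of them filament, and even this sparse inoculum then tends to give measurable damage within a day. Microscopy of the negative wells would show whether they had stalled.

Retest at the same dose in serum-free, phenol red-free RPMI-1640, checking for hyphae, before assigning any annotation. Meanwhile the report should read: "The DMEM assay was inconclusive for most isolates, as limited filamentation in this medium is a likely source of false negatives."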